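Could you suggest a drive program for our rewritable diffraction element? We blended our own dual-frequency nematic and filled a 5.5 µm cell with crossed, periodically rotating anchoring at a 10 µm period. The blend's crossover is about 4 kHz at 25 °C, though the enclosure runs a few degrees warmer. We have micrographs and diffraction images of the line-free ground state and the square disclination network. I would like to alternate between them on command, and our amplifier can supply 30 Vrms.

Your two diffraction patterns arise from two ways of satisfying the same surface anchoring. The director either accommodates a network of lines or avoids them by tilting out of plane, and an energy barrier lets both arrangements persist. A plain low-frequency pulse lifts the bulk director but may preserve the network's structure, leaving a mixed pattern after switch-off. Your amplifier's spare voltage will not reliably solve that. Use the strong director fluctuations near crossover to disrupt the network first.

1. Measure the crossover inside the warm enclosure, where it will exceed its value at 25 °C. Find where the dielectric anisotropy changes sign.
2. Program a constant-amplitude descent that spans this value and its likely drift. If you find 5 kHz, try 12 kHz down to 1 kHz at 8 Vrms, over tens of seconds.
3. Tune it under a microscope. You should see agitation followed by line breakup. Lengthen the descent or increase the amplitude if lines remain, as may happen with your relatively thick cell. Go gently, because doubling the voltage roughly quadruples dielectric heating, which also grows with frequency and shifts the crossover.
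4. Dwell at 1 kHz until the cell is largely vertical and clear of lines, then remove the field.
5. To restore the square network, apply low frequency and jump immediately to well above crossover, at roughly 14 to 20 Vrms. High frequency applied straight to the line-free state gives a diagonal network instead.

Evidence for this reset is qualitative and may not carry over to your blend, so run repeated cycles and examine each relaxed, unpowered texture both with and without polarizers. Tolerate a few borders between shifted domains, but retune if periodic patches return. A line that always recurs in one place may be required by an anchoring defect, which this program cannot fix.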